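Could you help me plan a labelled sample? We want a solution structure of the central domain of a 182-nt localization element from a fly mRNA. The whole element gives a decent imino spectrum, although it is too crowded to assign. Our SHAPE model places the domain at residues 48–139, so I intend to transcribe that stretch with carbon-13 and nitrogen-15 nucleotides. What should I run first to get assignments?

Establish the boundaries with unlabelled RNA first. One terminal nucleotide can decide the fold, and SHAPE won't tell you which.

Trim both ends in 10-nt increments and compare each imino spectrum with the whole element's under identical conditions. Reject fragments that gain peaks or lose core peaks, provisionally those that any shorter fragment retains. Continue below failures with asymmetric cuts, because further trimming can remove mispairing strands and restore the fold. Wherever neighbours differ, move one end a nucleotide at a time. Label the shortest match once its imino NOESY also overlays.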